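Until enough time has passed, slow and unable give the same reading. Two things in my reading turn on this.

Enzymes that burst bacteria are assayed by watching a cloudy suspension clear. A weakened variant can do little for an hour and then clear it rapidly, possibly because wall damage has to accumulate. A run sized for the normal enzyme labels it dead.

Gene transfer from Agrobacterium into plants customarily gets two or three days of contact. Impatiens buds yield almost nothing in that time, yet transform well given six or seven, for unknown reasons. In both cases, quicker material has set the cutoff.

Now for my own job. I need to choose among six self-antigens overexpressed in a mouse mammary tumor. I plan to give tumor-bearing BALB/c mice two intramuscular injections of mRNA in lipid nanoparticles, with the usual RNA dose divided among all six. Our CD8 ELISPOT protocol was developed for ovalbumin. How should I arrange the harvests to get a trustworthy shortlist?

If I copy the ovalbumin schedule, a strong foreign antigen will set the cutoff, and anything slower will seem inert. Ovalbumin would be my normal enzyme, and the diluted self-antigens could be my Impatiens. The shortlist would come out too short.

I have a specific reason for suspicion. When VSV delivers a tumor self-antigen at a pool's reduced dose, the CD8 response can be undetectable ten days after the last injection and positive at thirty, growing when antiviral cells should be declining. The cause is unsettled, and mRNA may behave differently.

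I will therefore allocate mice beforehand to days 10 and 30 after the boost, each with controls given the same total amount of irrelevant RNA. If the delay applies here, the excess over controls should grow. No candidate goes on the day 10 result, and late negatives get an individual retest at full dose.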